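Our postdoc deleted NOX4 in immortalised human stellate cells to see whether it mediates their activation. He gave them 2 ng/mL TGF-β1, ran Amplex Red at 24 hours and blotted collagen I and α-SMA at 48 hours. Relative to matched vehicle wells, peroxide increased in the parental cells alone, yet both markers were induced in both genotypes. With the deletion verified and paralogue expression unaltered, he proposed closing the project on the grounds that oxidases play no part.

Closing it would be premature, because none of his checks shows that oxidase output fell. Stellate cells without NOX4 may lose the stimulated increment but run at a higher resting level. NOX1 can provide that peroxide while its expression holds steady and p22phox, a partner of both enzymes, goes up.

Above all, he should compare parental and knockout wells directly, expressing all four conditions as H₂O₂ / (mg protein × hours). An elevated, unresponsive knockout suggests a second source. He should then assay p22phox, NOXO1, NOXA1, RAC1 and the NOX2 partners, confirming changes at protein level.

Diphenyleneiodonium near 2.5 µM, with a viability control, offers a quick but nonspecific screen. The real test is transient NOX1 siRNA in the knockout, which must lower peroxide and marker induction together. He can claim redundancy if, in unedited cells and a second line, only combined knockdown blocks activation.

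Other groups have mixed findings, and p22phox has not been shown to be the cause, so he should treat this as an explanation to test in his own cultures.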